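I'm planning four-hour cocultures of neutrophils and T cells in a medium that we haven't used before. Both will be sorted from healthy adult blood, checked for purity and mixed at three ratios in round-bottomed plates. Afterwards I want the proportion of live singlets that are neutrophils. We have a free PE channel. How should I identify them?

A single granulocyte marker such as CD66c is the ordinary choice. Using one label in a new preparation does raise the question of what else might carry it. In zebrafish embryos, a stain for habenular brain progenitors also marks nearby pineal neurons and can disguise the progenitors' absence. CD66c itself, along with CD33, stains second-trimester fetal liver CD34+ cells broadly, and must be compared with stem cell markers there before it is used for counting or depletion.

Such mistakes require a second population that expresses the marker. Your wells will contain only the two mature, purified cell types that you put in, and adult T cells lack the strong CD66c staining of neutrophils. There is no progenitor compartment to confuse with them.

Put CD66c in the PE channel, gate live singlets as usual, and report the bright fraction as neutrophils.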